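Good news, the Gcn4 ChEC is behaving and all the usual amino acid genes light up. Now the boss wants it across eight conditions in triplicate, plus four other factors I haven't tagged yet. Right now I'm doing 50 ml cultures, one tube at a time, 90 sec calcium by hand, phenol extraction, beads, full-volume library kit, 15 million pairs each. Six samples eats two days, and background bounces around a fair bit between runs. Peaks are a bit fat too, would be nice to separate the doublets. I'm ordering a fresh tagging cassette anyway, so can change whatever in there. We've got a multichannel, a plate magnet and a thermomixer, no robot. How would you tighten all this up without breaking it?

I'd move to plates and fix the digestion first, since overdigestion probably drives both background and fat peaks.

- Grow 10 ml cultures to matched density, and start and stop with the multichannel on the thermomixer. Pilot 15, 30 and 60 seconds.
- Replace phenol with proteinase K and bead cleanup, checking short fragment recovery.
- Try half-volume libraries and 3 to 5 million pairs, downsampling existing data to confirm.
- Map fragment ends to separate doublets, comparing with isolated motifs, since one site can give several peaks.
- Keep your proven linker and FLAG in the new cassette. Shortening may not sharpen peaks and can kill cutting if the tagged end sits far from DNA. Check each new fusion cuts with calcium.
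- Put all eight conditions in each run, with replicates on different days, a Gcn4 reference, free MNase and spike-in DNA in the stop buffer.

Compare against your current protocol on one split Gcn4 culture before scaling up.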